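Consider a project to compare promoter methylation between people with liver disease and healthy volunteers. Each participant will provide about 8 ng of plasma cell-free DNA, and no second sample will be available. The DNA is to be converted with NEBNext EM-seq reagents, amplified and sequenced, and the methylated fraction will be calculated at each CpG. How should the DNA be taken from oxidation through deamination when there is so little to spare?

The choice of denaturation conditions depends on the length of the DNA as well as its amount. When a few nanograms of multi-kilobase DNA must become an amplified long-read library, the standard treatment of 20% formamide at 85 °C yields less library than about 67% formamide at 80 °C. That advantage is established only for long fragments, so scarcity alone is no reason to change the protocol.

Here the material is plasma cell-free DNA, most of which circulates in pieces of roughly 170 base pairs. No denaturation condition can turn these into long templates, and the standard treatment works well on short ones.

After TET2 oxidation and bead cleanup, therefore, combine 16 µL of eluted DNA with 4 µL of formamide. Heat the mixture at 85 °C for 10 minutes and cool it immediately on ice. Add the APOBEC reagents to a final volume of 100 µL, then deaminate, purify and amplify as the kit directs. Prepare both participant groups by this standard procedure and sequence them with short reads.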